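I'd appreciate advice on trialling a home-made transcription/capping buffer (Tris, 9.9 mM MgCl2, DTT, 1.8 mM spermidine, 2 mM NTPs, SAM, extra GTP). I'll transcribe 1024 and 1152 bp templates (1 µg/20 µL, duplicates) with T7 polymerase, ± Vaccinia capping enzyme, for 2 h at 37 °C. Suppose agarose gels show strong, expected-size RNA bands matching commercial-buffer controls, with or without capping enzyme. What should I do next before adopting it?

If I imagine adopting this buffer and regretting it despite perfect gels, the likeliest reason is that the RNA was made well but capped poorly. A cap adds one nucleotide to about a thousand, and its methyl group is equally invisible on agarose. Matching bands with and without capping enzyme tell me that transcription tolerates the enzyme, but they would look the same if it had done nothing. The buffer supplies the necessary magnesium, GTP and SAM, so I expect capping to occur. Still, SAM is labile and some 5′ ends are poorly accessible, so incomplete capping is plausible enough to need measuring.

Could the bands instead be spurious RNA made independently of the templates? T7 polymerase can produce such material, but it would have to form strong, discrete bands at the expected size for each of two templates and match the commercial controls. With 1 µg of promoter-bearing DNA present, that is very unlikely. Template-independent products tend to be short or heterogeneous, so I would not hold up the work over this.

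I would accept the gels as evidence that the buffer supports transcription, and next test whether it produces capped, functional RNA. I would DNase-treat and purify the products, then compare equal amounts of home-made-buffer RNA, its no-capping-enzyme counterpart and a conventionally capped reference in a cell translation assay, using a reporter if these templates encode nothing convenient. The poly(A) tails and cap type should match, since Vaccinia enzyme alone gives cap 0. For a capping percentage, I would release a short 5′ fragment with targeted RNase H cleavage and analyse it by LC-MS, which also distinguishes methylated from unmethylated caps. If capping and expression are comparable to the reference, and expression is well above the uncapped control, I would adopt the buffer.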